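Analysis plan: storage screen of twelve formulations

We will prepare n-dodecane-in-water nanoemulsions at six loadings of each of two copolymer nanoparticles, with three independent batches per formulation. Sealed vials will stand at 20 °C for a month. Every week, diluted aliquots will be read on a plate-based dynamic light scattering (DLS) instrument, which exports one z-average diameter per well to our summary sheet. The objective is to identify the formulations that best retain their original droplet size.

Formulations will be ranked on changes in the whole size distribution, especially its width, measured by analytical centrifugation. The z-average will be secondary because it can remain almost constant while such emulsions broaden or develop a second population. A plate reader measures all sizes together, just as a cuvette instrument does, and extra wells cannot remedy that. Centrifugation separates the sizes before detecting them.

Measurement. Each batch will be run fresh and then weekly, starting with 1% v/v droplets in 2 mm cells and speeds stepped from 500 to 4000 rpm.

Calculation. Diameters will be obtained from d = √[18ηv/(Δρa)], where η is the aqueous viscosity, v the creaming velocity, Δρ the density difference and a the centrifugal acceleration, all in SI units. Droplet density will be taken as 750 kg/m³. Neglecting the denser particle shell biases absolute sizes, so each batch will be compared with its own baseline.

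Primary assessment. We will overlay the volume-weighted cumulative distributions and report the mean, the standard deviation of the distribution and any coarse tail or second population. Growth or broadening beyond replicate scatter will count as coarsening, whatever the z-average shows.

Supporting checks. We will add DLS polydispersity to the export and examine aged samples for large droplets by optical microscopy. A control made with squalane, a far less soluble oil, will be stored alongside. Little change in that control, together with coarsening of the dodecane droplets, will point to Ostwald ripening.

Missing data. Where centrifugation is unavailable, a clear rise from initial to final polydispersity will be reported as broadening. A batch with only flat z-averages will be classed as undetermined.

Limitations. Evidence for the disagreement between techniques is confined to a few related copolymer systems, and its cause is unresolved. We will apply no correction factor and will let each batch's distributions establish whether it changed.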